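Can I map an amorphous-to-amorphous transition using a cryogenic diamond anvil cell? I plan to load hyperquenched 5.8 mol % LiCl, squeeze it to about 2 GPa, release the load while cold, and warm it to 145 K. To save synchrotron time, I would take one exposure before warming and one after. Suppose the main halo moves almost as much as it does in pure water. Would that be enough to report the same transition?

No. This glass can cover that distance while apparently doing nothing more than relaxing, and two exposures miss the path whatever cell you use.

Collect frames all the way up the ramp. In water, a second halo briefly coexists with the first as the position jumps. In your composition, expect a smooth migration. Two broad, overlapping halos could also look like that, so you need calorimetry to agree.

Prepare companion samples of your glass and pure water in a press. Bring each to 175 K at 1.9 GPa, reduce the load to 0.15 GPa at 140 K, and quench to 77 K. Without this anneal, a missing transition is no evidence of relaxation. Scan at 30 K/min at ambient pressure, and see whether your glass shares water's separate glass transition near 120 K on first heating. Different labs report different results, so make this comparison yourself, and don't substitute a large 140 K step from a second heating.

If only water has the lower step and your halo migrates smoothly, write "probable relaxation". If two exposures are all you can get, publish the structural change with a provisional mechanism.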